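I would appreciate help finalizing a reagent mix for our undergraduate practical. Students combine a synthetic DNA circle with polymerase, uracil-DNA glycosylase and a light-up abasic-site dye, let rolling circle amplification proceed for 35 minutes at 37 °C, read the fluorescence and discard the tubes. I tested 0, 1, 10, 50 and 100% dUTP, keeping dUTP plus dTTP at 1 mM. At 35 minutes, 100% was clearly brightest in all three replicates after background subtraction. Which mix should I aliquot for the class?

Aliquot the 100% dUTP mix. You compared the candidates under the conditions the students will use, and it won reproducibly.

An early winner becomes a poor guide when this reaction is later left for several hours or overnight. High fractions hold their advantage for only about 100 minutes, and fractions below about 2% can be brighter in the end. That timing is approximate and may vary between systems. Your students, however, read at 35 minutes and throw the tubes away, and you measured at that same time. Whatever the curves might do afterward has no bearing on their results. Dropping to 1% would simply give them dimmer tubes.

Prepare the practical as follows.

1. Make the working mix with 1 mM dUTP and no dTTP. Keep the other nucleotides, buffer, dye, enzymes and circle at the concentrations you tested.
2. Make a background mix with 1 mM dTTP and no dUTP. Give each pair of students one tube of it, along with a tube of working mix that will receive no circle.
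3. Have them add polymerase last and start a timer as the tubes go to 37 °C. Stagger the groups so that a queue at the fluorometer does not lengthen anyone's incubation.
4. Read each tube at 35 minutes with fixed wavelengths and gain, chosen so that the brightest sample stays on scale.
5. Ask students to subtract the dUTP-free reading and then compare the complete reaction with the tube lacking template.
6. Before class, take one set of the actual aliquots through the procedure to confirm that storage has preserved their activity.

You need no longer time course for this exercise. Revisit the fraction if you substantially extend the incubation or alter the template, enzyme, dye or nucleotide concentration.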